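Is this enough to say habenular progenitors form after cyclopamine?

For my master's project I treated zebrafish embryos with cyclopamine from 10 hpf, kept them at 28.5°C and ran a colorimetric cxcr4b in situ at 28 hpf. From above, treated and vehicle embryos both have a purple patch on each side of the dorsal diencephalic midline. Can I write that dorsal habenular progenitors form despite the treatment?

Best answer: Not yet. You are probably seeing the pineal's projection neurons, whose staining can remain even when habenular progenitors are lost. Habenular expression that early is undetectable or confined to a handful of left-hand cells.

Grow another batch to around 36 hpf, add HuC/D and nuclear staining to a fluorescent in situ, and judge cxcr4b outside the pineal boundary. Treat that age as a guide, checking that essentially all stage-matched vehicle embryos are positive. Back it up with brn3a at 48 hpf. Meanwhile, write: "Epithalamic expression, probably pineal, was preserved. Habenular progenitor formation remains undetermined."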